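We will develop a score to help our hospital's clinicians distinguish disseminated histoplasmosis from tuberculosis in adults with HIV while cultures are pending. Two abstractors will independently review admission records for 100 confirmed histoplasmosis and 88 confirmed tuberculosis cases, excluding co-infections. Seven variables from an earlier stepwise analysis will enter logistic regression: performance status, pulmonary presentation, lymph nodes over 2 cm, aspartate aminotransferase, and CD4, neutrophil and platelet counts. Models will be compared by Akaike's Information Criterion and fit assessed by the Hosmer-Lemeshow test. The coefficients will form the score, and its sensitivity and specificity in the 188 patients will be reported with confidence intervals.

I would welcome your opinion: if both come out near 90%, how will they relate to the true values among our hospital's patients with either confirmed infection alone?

Testing a score on the patients used to fit it flatters its performance, so the question is by how much. With 88 patients in the smaller group and seven predictors, there are about 12 per variable, and the separation is strong. Chance fitting cannot produce anything near 90% under those conditions. I would expect optimism of roughly two or three percentage points, somewhat more if the stepwise selection used these same patients. That is smaller than the confidence intervals of about six points either way, and bootstrapping could estimate it. Your figures should therefore be close to the true values for this population, which are probably slightly lower, in the mid-to-high 80s.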